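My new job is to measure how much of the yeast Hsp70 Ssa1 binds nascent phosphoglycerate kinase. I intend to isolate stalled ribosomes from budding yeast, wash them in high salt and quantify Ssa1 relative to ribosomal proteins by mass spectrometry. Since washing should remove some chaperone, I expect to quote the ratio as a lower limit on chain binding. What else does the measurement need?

A lower limit assumes that the surviving Ssa1 is on the kinase. On salt-washed human luciferase complexes, Hsp70 stays near one per five 60S across lengths and crosslinks to ribosomal eL24, at a site that 40S loss might expose.

Yeast needs its own check. First I will compare Ssa1 per 60S against chain-free subunits given the same wash. Then I will measure 40S retention, try several kinase lengths and locate the crosslinks. If occupancy is unchanging and every contact is ribosomal, I will call it probable background and quote no lower limit.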